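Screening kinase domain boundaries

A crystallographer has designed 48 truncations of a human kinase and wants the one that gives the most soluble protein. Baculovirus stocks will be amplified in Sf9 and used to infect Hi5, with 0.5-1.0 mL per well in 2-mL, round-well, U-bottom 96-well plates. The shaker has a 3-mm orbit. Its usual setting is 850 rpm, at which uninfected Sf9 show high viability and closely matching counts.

Run every stage, including amplification, at about 1,200 rpm. Slower shaking in this format lets Hi5 and infected Sf9 settle, making yields unreliable. Healthy Sf9 are a misleading guide because infection enlarges them, and settling velocity rises with the square of diameter. Since the recommended speed rests on one laboratory's experience, confirm it with Hi5 and swollen Sf9. Sample the upper liquid immediately after stopping, resuspend the well, and sample again. A higher second cell count reveals settling. Viability should remain good and the seal dry.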